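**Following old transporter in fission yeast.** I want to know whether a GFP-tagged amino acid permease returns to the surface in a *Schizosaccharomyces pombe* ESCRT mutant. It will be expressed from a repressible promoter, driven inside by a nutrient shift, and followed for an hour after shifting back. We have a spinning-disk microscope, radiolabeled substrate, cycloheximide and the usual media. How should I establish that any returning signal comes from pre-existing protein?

**Best answer:** Whatever you choose will have to cut off the supply of new molecules while the old ones are moving. The more widely an intervention acts, the more chances it has to disturb that movement too, leaving you with a measurement of your own treatment.

Of your options, cycloheximide acts most widely. In the budding yeast ESCRT mutant vps37Δ, 0.1 mg/ml prevents detectable recycling of the uracil permease Fur4, which otherwise returns within an hour. The evidence covers only that cargo, mutant and dose, and the mechanism is unknown, so for *S. pombe* this is a suspicion. If it carries over, you would wrongly decide that your permease never comes back.

I would use promoter shutoff for the measurement and treat the drug as something to test. First establish how long repression takes to stop production, since budding yeast timings may not suit your promoter. After that chase, record uptake, drive the permease inside, and confirm that the surface is dark. Divide the culture as you shift back, adding cycloheximide to one portion only. Image both and measure uptake at roughly 3, 10, 30 and 60 minutes, as a percentage of the starting value.

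Matching recovery would indicate that the drug is harmless in this assay. Recovery only in its absence, provided that shutoff is complete, would point to a block like that of Fur4, and you should then make all recycling measurements without it.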